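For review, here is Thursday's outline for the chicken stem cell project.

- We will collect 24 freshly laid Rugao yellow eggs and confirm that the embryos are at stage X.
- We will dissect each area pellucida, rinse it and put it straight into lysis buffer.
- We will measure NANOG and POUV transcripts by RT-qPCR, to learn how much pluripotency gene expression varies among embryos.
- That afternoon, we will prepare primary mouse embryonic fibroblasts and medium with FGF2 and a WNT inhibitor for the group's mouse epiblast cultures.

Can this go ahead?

Run the plan as it stands. Stage X chicken cells, primary mouse fibroblasts and WNT inhibitors on the same page deserve a second look, because that combination performs badly in derivation. When the chicken cells are grown on those fibroblasts with FGF2 and WNT inhibitors, most differentiate and only about one embryo in ten gives stem-like colonies. On STO feeders, most or all do.

Here, however, every area pellucida goes directly into lysis buffer. The chicken cells never meet a feeder, so whatever makes STO better cannot affect these measurements. The fibroblasts are for mouse epiblast cultures, where they are a standard choice.

The usual care for an expression experiment is enough. Keep the time from opening the egg to lysis short and consistent, rinse away the yolk, and process each embryo separately so that variation among them is preserved. Treat the RNA with DNase, include controls without reverse transcriptase, and normalize to stable reference genes. Collect the eggs on Thursday and prepare the mouse feeders as usual.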